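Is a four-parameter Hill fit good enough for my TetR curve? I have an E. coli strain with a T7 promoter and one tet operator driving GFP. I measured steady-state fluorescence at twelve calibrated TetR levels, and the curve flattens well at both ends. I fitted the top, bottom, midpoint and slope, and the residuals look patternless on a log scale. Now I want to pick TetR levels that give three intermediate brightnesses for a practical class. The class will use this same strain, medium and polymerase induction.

Yes, use your fit. A constant bottom causes trouble when you carry it to another T7 core or polymerase level. Repressed T7 promoters keep a leak proportional to polymerase level divided by the core's activation constant, so changing either moves the floor. Your class uses the same strain and polymerase induction, so that ratio stays fixed and your fitted bottom already includes the leak. For each target brightness G, calculate R = K[(top − G)/(G − bottom)]^(1/n), where K is your midpoint and n is your positive Hill slope.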